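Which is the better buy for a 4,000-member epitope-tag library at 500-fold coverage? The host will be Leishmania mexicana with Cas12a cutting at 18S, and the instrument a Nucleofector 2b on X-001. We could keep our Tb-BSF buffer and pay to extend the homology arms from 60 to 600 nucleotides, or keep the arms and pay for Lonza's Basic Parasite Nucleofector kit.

You are choosing which stage of a multistep process to improve. Effort at a stage that no longer limits yield buys little, while gains at separate limiting stages multiply. Which stages those are has to be learned by experiment.

Here, longer arms are unlikely to help once the site is cut. You would remain near one transfectant per 1,400–2,000 cells, so even 2×10⁸ cells would give only about 30-fold coverage.

Choose the kit. It adds roughly 20-fold to the benefit of cutting, bringing the rate to one per 70–100 cells, although nobody knows why and the evidence is from one laboratory. Use its own reagent and cuvettes, with 10⁸ cells and 10 µg each of linearized donor and crRNA template in 120 µL. Two cuvettes should supply your two million transfectants. Order four, and spend one on a limiting-dilution pilot.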